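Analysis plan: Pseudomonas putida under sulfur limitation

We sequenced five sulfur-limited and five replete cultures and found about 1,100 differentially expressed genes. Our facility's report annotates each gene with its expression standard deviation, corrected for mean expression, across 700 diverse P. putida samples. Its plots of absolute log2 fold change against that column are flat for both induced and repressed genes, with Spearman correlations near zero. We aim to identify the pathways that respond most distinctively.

We will rank genes by their ordinary log2 fold changes. Such rankings can mislead when genes that vary widely across conditions also show the largest treatment responses, because enrichment then favors habitually variable pathways over constrained ones. The facility's plots address exactly that relationship, using a broad collection from the same species, and show none in either direction. There is therefore no plasticity trend to regress out.

We will take DESeq2 estimates for all adequately expressed genes, shrink them to limit noise from low counts, and sort them in descending order. Preranked gene set enrichment analysis will use pathway definitions fixed in advance, with significance set at adjusted P < 0.1. A second run using Wald statistics will show whether the conclusions depend on the ranking metric.

For each significant pathway, we will report its direction, normalized enrichment score, and leading genes. The facility's plots will appear in the supplement. Pathways chosen for further work will be checked by quantitative RT-PCR in fresh cultures.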